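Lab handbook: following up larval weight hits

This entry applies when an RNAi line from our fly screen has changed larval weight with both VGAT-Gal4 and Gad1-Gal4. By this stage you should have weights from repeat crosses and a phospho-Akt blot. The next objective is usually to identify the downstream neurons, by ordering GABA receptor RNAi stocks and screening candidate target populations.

1. Before ordering, stain both reporter patterns for GABA and Ilp2. These drivers label different, partly GABA-positive larval populations, so the receptor screen's premise is unproven.
2. Test Ilp2-Gal4 knockdown whatever the blot shows. Only VGAT-Gal4 includes the insulin-producing cells, which may alter growth despite normal insulin signalling.
3. Add Ilp2-LexA and LexAop-Gal80 to the VGAT-Gal4 knockdown, because rescue against matched controls implicates those cells.
4. Confirm reporter loss there, because incomplete protection mimics a second site.
5. Screen receptors once an intersectional test implicates GABA-positive cells, since other neurons remain candidates.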